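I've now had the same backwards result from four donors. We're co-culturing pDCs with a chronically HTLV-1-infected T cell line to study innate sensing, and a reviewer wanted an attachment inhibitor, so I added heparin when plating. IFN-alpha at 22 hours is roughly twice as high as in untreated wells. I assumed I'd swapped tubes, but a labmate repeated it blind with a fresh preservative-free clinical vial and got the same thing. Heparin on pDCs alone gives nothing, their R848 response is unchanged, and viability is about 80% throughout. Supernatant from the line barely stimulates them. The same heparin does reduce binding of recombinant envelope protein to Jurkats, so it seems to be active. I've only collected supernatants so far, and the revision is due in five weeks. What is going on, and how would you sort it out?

My best bet is that heparin is increasing contact between pDCs and your line. HTLV-1 sits on the producer surface in a matrix-rich biofilm that pDCs sense by contact, which fits your weak supernatant. Embedded virions are probably shielded from competition, unlike your recombinant envelope, while heparin's long, charged chains may bridge matrix and pDC. Your unchanged R848 response fits, though bridging is unproven.

This week, co-culture fluorescently labelled infected cells with pDCs, with or without heparin, for 4 to 5 hours in low-adherence plates at a fixed ratio. Harvest gently, fix, stain for CD123 and count conjugates, ideally by imaging flow cytometry. A higher conjugate fraction supports adhesion.

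If contacts don't rise, check for biofilm release. Incubate the line with or without heparin for an hour, pellet at 300 g, and test washed cells and unfiltered supernatant on pDCs. Release predicts fewer surface Env or Gag clusters, more p19 by ELISA (check your saved supernatants too) and transferable activity. If untreated supernatant spiked with heparin works equally well, suspect potentiation of something already shed.

Use weeks two and three to confirm in three donors, with a titration of roughly 0.1 to 100 U/mL. Also add heparin to biofilm isolated without it, where an increase means cell pairing isn't the whole explanation.

For the reviewer, order the envelope's recombinant receptor-binding domain now, since it inhibits sensing in co-culture, with neutralising anti-gp46 and an isotype control as a fallback. Skip VEGF165, which reduces binding of free virions but not cell-associated virus. Add a 0.4 µm transwell comparison for contact dependence, remembering that small pores also retain clumps. Report the heparin result, and measure transmission to reporter T cells separately, since it can stay unchanged while interferon rises.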